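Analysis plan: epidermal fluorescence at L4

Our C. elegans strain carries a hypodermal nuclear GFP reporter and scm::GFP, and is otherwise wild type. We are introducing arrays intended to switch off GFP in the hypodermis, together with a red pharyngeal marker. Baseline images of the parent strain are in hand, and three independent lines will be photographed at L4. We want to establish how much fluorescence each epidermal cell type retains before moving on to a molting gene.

The arrays will contain dpy-7syn1, an outron, a sense GFP fragment, an intron spacer, the antisense fragment and the p10 3′UTR, in that order. We will avoid native dpy-7 because its weak activity in dividing seam cells could silence them directly.

We predict strong hypodermal loss with visibly unchanged seam fluorescence. Reasoning from systemic RNAi alone would put both tissues near zero, but a hairpin of this design can act locally with transport intact. We will therefore begin without a transport mutation.

For each tissue, exposure will be set on siblings lacking the red marker and reused for carriers. Lengthening it to reveal faint hypodermal nuclei could saturate the seam and conceal dimming. Because silencing varies between animals, we will classify each worm's two signals separately as absent, reduced or unchanged, and report proportions by line.

Evidence for seam sparing is limited, and findings on spread differ among laboratories, so every line must pass this check. Passing will not exclude modest knockdown. Any line with seam dimming will be retested in a sid-1 mutant, where recovery would indicate transport and persistent silencing would suggest promoter leakage.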